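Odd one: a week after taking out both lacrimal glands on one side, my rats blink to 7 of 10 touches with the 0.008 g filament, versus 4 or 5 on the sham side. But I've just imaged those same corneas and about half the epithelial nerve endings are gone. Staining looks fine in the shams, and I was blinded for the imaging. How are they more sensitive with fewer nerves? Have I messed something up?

Probably nothing is wrong, but are you counting blinks as the filament lifts? At one week, these eyes can blink less during pressure yet often on release, for unknown reasons, so pooling can make a reduced response look like hypersensitivity.

Film any remaining rats with steady one second presses. Have pressure and release blinks scored separately from coded video, including approaches without contact, since dry eyes blink more spontaneously. Report both, using pressure blinks for sensitivity. Fewer than sham would fit your imaging.

If pressure blinks really are up, retest five minutes after artificial tears in both eyes. If the gap closes, poor lubrication is probably strengthening the stimulus. If it persists, surviving endings or their brainstem targets may be hyperexcitable.

Good sham staining doesn't exclude fragile, dry epithelium coming off during processing. Look for intact cell layers in your stacks, and if they're patchy, quantify subbasal fibers in intact areas.

Save the trigeminal ganglia for ATF3 staining if you can, and add naive rats next time, because unilateral injury can affect both eyes.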